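People who map RNA-binding proteins naturally expect free RNA to pass through nitrocellulose, leaving only RNA attached to protein. Certain membrane products nevertheless retain unattached RNA and exaggerate the signal. Nobody has established why, and the amount depends on the product.

In protein interaction assays, inhibitors known as molecular tweezers can adhere to the Sepharose beads used to collect the proteins. Some do and some don't, so the assay overlooks effective compounds. Together, these cases show that unwanted retention depends on both the material and the molecule.

**Exercise**

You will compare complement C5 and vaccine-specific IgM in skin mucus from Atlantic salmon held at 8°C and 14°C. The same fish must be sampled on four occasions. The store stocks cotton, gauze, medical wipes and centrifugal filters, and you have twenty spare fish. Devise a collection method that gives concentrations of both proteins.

**Solution**

Gentle collection requires an absorbent, and an intervening solid may keep different fractions of different solutes. The three materials are like the competing membrane products, and the two proteins like the different inhibitors. We assay the released liquid, so retention here lowers the result, understating concentrations at both temperatures.

No one material should be trusted for both targets untested. Expect wipes to preserve IgM but lose C5, gauze to do the opposite, and cotton to lose both. Binding is the likely explanation, and the evidence covers just one product of each kind. Scrape the spare fish and make four 300 µL aliquots from each. Spin three with comparable amounts of the respective absorbents, and the fourth in a filter alone. Assay all four together, and assign each protein the material with high, consistent recovery relative to that fourth aliquot.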